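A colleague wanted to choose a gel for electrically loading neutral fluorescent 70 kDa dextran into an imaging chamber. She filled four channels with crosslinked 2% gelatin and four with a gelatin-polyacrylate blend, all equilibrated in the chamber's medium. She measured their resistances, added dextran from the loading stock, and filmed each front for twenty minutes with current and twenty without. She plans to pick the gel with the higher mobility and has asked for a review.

A hasty comparison of two gels can misjudge the advantage severalfold when it is measured with one size of molecule and applied to another. Even at 2% polymer, going from a few kilodaltons to several tens can roughly halve mobility in crosslinked gelatin, yet raise it by about half when an anionic polymer is present. Such effects compound in a ratio, so a stand-in tracer calls for a size series in each gel.

Here, however, she filmed the very dextran she will load, in the medium she will use. Nothing is being carried across sizes, and her plan is sound. She should finish as follows.

1. Calculate each channel's field as E = IR/L, using its current I, measured resistance R and length L. The recipes can differ in resistance, so equal currents need not give equal fields.
2. Divide front displacement by elapsed time to obtain v_on with current and v_off without it. The latter estimates the contribution of diffusion.
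3. Calculate apparent mobility as μ = (v_on − v_off)/E for every channel.
4. Average the four channels for each gel, and report the ratio of the means with its uncertainty.
5. Choose the gel with the higher mobility, provided the difference exceeds that uncertainty. Describe the result as transport of 70 kDa dextran in this medium, since the fluid itself may move at another speed.
6. Recheck resistance during long loading runs, because a rise may mean that polyacrylate is escaping.

Evidence for the size effects is limited, and findings differ between labs. If she later changes cargo, she should check by running the old and new sizes in both gels. Her present decision needs no additional tracers.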